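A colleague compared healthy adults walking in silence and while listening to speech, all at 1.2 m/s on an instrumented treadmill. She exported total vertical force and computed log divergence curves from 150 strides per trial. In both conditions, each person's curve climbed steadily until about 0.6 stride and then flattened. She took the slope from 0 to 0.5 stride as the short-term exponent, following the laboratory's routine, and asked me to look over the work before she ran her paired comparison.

Her window is appropriate, and she can proceed.

A fixed interval causes trouble when it covers different phases of the curves being compared. That happens readily when force and centre of pressure are analysed together. Vertical force finishes its fast rise in roughly 0.5–0.75 stride, whereas mediolateral centre of pressure needs about 1.5–2 strides. The anteroposterior coordinate needs more again, which its once-per-step rhythm would never suggest. Fitting from 10% to 90% of each curve's height is then a practical alternative.

Here there is one signal, and its bend falls near 0.6 stride for everyone in both conditions. Half a stride covers most of every rise and none of the plateau. The slopes already describe the same phase. There is also no evidence that height thresholds would make them more reliable, and her choice allows comparison with published one-step values obtained with similar processing.

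I would finish the routine as follows:

1. Keep the 150 unfiltered strides per trial, spline-resampled to 200 points for each stride.
2. Record the delay given by the first mutual information minimum and the dimension supported by false nearest neighbours, commonly five.
3. Confirm that the code draws each nearest neighbour from a separate cycle and averages the natural logarithm of pair separation at each elapsed time.
4. Fit the least-squares line over 0–0.5 stride, with time in strides so that the exponent is per stride.
5. Save a figure with the lines over the curves, and check that a small shift of the endpoint leaves the conclusion intact.
6. Subtract each person's silent value from their listening value, and report the mean difference with its confidence interval.

Speed was identical throughout, so it needs no adjustment. Her methods section should simply state the window and note that it lay within the initial rise in all trials.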